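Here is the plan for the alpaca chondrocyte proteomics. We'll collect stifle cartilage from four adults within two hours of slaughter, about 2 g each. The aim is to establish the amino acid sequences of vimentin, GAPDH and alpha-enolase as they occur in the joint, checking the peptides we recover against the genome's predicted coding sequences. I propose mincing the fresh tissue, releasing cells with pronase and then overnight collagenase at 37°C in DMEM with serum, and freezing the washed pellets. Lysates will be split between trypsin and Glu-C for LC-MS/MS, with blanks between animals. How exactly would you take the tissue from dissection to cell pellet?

The readout is amino acid sequence, so I need to know whether anything between joint and pellet could remove these proteins or substitute another version. Two hours after slaughter is comfortable for cartilage, and 2 g should yield a few million cells, enough for three abundant proteins. Digestion will favour cells that survive release, and a night in warm medium will shift glycolytic enzyme levels and vimentin organisation. That would matter for abundance or modifications, but the surviving cells still carry the same coding sequences.

Pronase and collagenase stay largely outside intact cells, so the targets should be protected, provided the enzymes are washed away before lysis. Serum deserves more thought, because bovine peptides could resemble alpaca variants, and blanks between animals wouldn't reveal their source. However, these proteins are minor in serum and abundant in chondrocytes, and most serum leaves with the supernatants. I expect little interference after washing.

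I'm therefore confident in the proposed isolation. I would open each joint aseptically, shave cartilage without taking bone or synovium, rinse in PBS and mince to 1 to 2 mm. I'd incubate each sample in 20 mL DMEM with about 2 mg/mL pronase for an hour at 37°C, rinse twice, then digest for 14 to 16 hours with gentle agitation in 20 mL DMEM containing about 1 mg/mL collagenase II, 5% serum and antibiotics. Next I'd pass the digest through a 70 µm strainer, spin at 400 g for ten minutes and wash three times in cold PBS, counting cells and moving to a fresh tube for the last wash. Finally, I'd aspirate fully, snap freeze the pellet and store it at minus 80°C.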